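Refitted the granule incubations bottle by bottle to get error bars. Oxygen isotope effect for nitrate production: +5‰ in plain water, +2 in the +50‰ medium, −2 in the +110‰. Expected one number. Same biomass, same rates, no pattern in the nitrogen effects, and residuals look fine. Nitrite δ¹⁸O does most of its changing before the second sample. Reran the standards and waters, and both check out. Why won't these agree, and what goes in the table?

Most likely the fit is mistaking nitrite-water exchange for fractionation. Exchange largely finishes before your second sample, so it is poorly constrained, and the error grows with the label, even with good residuals. Your drift corresponds to misassigning about 6% of nitrate's oxygen.

- Keep the bottles separate, since pooling hides the bias. Using exact isotope ratios, refit at several fixed exchange rates common to all bottles, and plot each effect against water δ¹⁸O.
- If the drift persists, refit from the second sample onward. Agreement implicates that early interval.
- Otherwise, check for incomplete nitrite removal before nitrate analysis, then try allowing extra water oxygen into nitrate through enzyme reversibility, though neither may explain it.

Tabulate a joint estimate with a profile-likelihood interval only if the trend disappears. Failing that, list all three as apparent effects, without averaging, and report the spread as model uncertainty. For natural-abundance work, favour the plain-water +5‰, which may still be biased, and test sensitivity down to −2‰. Next time, add four or five samples within that first interval.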